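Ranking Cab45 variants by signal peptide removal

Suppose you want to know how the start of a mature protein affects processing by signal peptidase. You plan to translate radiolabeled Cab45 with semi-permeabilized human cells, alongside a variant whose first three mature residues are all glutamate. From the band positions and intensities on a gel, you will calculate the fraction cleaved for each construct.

Each band's position reflects both cleavage, which removes mass, and N-glycosylation, which adds it. In this system, triple-glutamate Cab45 is cleaved but misses its glycan, although the neighboring sequon is intact. Wild type is therefore a misleading size standard. Findings vary among laboratories, and some acidic mutants stay glycosylated, so run both proteins with and without PNGase F. If only wild type drops and the digested bands align, the variant is cleaved and unglycosylated. Unless both drop equally, change the acceptor asparagine to glutamine in both constructs and score cleavage in that pair.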